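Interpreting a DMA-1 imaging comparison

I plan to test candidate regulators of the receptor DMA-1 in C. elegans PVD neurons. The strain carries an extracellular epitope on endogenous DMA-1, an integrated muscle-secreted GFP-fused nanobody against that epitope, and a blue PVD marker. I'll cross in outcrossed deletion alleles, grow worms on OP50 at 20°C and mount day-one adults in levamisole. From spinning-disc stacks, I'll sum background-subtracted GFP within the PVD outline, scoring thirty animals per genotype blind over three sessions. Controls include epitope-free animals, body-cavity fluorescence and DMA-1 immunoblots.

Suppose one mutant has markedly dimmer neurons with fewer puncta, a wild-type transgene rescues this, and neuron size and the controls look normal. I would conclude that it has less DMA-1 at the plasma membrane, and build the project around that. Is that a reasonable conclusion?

A secreted nanobody first meets DMA-1 at the cell surface, but I need to work out where its GFP sits by the time of imaging. Several simpler explanations look unlikely. Normal body-cavity fluorescence argues against a shortage of probe, epitope-free animals address nonspecific uptake, and normal neuron size excludes a smaller measuring area. Rescue ties the effect to the gene, while the immunoblots argue against a large loss of total receptor.

What concerns me is the duration of labelling. Receptors commonly remain at the surface for roughly minutes to a few hours, whereas this nanobody has been available for a day or two of PVD development. Bound nanobody will travel inward with DMA-1, and fresh probe will label its replacements. GFP dims in acidic compartments, but it resists proteolysis and remains partly fluorescent in early and recycling endosomes. As a rough illustration, twenty minutes at the surface followed by two hours of visibility inside would make the internal signal six times the surface signal. The summed fluorescence could therefore mostly reflect accumulated uptake, and the puncta could well be endosomes. Fine PVD dendrites are around the resolution limit, so the outline cannot separate membrane from contents.

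Now I imagine a mutant that internalises DMA-1 slowly. It would capture less nanobody over time, form fewer puncta and look dimmer, despite having normal or even increased surface receptor. Faster destruction of internalised GFP could look similar. Both defects would be rescued by the transgene, and both could leave every listed control looking normal.

I am fairly confident that the proposed conclusion risks being wrong, possibly in direction, so for now I would report reduced nanobody accumulation in PVD. Before building the project, I would add one measurement: compare mutant and wild type using endogenous DMA-1 tagged extracellularly with superecliptic pHluorin, which is largely dark in acidic endosomes, without the nanobody. Lower dendritic fluorescence would support reduced surface receptor, whereas equal or higher fluorescence would point towards altered uptake or endosomal handling.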